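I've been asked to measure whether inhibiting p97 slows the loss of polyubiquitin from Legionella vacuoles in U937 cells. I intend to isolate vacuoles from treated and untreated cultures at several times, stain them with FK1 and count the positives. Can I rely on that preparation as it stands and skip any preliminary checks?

No, isolation needs controls too. It reportedly uncovered rings hidden by bright cytosol in one lab, but it may lose fragile vacuoles. Can intact U937 cells be scored? Yes, usually, though not every lab agrees.

I'll first compare intact wild-type and dotA infections, plus a secondary-only coverslip, at one unsaturated setting. If FK1 background buries the wild-type rings, I'll try isolation and require the strains to separate there. If the intact rings are clear and dotA is nearly blank, I'll run the p97 series in whole cells.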